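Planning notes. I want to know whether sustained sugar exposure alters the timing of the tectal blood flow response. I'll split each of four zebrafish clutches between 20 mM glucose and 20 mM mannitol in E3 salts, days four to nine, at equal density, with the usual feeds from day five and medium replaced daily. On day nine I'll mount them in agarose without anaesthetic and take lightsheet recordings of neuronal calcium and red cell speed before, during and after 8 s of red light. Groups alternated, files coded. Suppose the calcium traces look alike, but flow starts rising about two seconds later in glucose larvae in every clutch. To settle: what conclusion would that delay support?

Mannitol matches the added osmotic load but supplies no glucose, so could the controls be short of sugar? That would require larvae to depend on glucose in the bath, and they do not. Standard E3 contains none. Larvae live on their remaining yolk and then on food, and they make their own glucose by gluconeogenesis. Both groups are fed from day five, as the yolk runs down. The mannitol larvae are therefore normally nourished controls, and the comparison is between extra glucose and an ordinary supply.

The delay would support the conclusion that five days in 20 mM glucose slows the onset of the tectal blood flow response to light, beyond any effect of the added osmolarity. Similar calcium traces indicate that the neurons respond at about the same time and strength, so the extra two seconds arise between neuronal activation and the rise in flow. That is altered neurovascular coupling. The recordings would not identify which signalling or vascular step has slowed.

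Seeing the same shift in all four split clutches, with alternated recording and coded files, makes family background, recording order and scoring bias unlikely explanations. I'll measure each larva's interval from calcium onset to the rise in red cell speed, then report the glucose minus mannitol difference for each clutch and an overall estimate with its confidence interval, treating clutch as a block. The mannitol control stays as planned.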